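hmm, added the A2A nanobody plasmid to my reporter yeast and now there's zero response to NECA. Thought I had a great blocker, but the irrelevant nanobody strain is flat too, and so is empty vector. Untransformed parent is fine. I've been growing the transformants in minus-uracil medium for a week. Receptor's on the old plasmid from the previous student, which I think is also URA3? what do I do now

Your transformants have most likely lost the receptor plasmid. If both plasmids carry URA3, either one supports growth without uracil, so nothing keeps the receptor there. The flat empty vector control fits that, and it means the nanobody is still untested.

Check the old plasmid's map or have it sequenced. If the parent grows without uracil, it is already Ura+, so your transformation had no real selection and you can't assume the nanobody plasmid is present either. Run colony PCR for the receptor and nanobody vector on a few colonies per strain, with the parent and purified plasmids as controls.

If the markers clash, move the nanobodies into a vector with a marker your strain has free, such as LEU2, and make a matching empty vector. Check the genotype first, because HIS3 is often the pathway reporter. Transform fresh parent from the freezer, keep double selection throughout, and freeze stocks straight away. Test three or four colonies per construct with a NECA dilution series from about 1 nM to 100 µM. I wouldn't try to rescue the current cultures.

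If the receptor is still there, suspect the medium or the week of passaging. Grow the parent and fresh transformants in the same batch of medium, buffered to about pH 6.8, since acidification can weaken receptor responses. Check the sugar too if the receptor uses a GAL promoter. If your strain retains Ste2, a response to alpha factor would show that the downstream pathway and reporter work.

If you have no spare marker, use a drug resistance vector such as natMX, with glutamate replacing ammonium sulfate in the medium, or put both genes on one plasmid. Integrating the receptor is worthwhile if you plan many nanobodies. Once the controls respond, believe a blocker only if receptor levels hold up alongside it.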